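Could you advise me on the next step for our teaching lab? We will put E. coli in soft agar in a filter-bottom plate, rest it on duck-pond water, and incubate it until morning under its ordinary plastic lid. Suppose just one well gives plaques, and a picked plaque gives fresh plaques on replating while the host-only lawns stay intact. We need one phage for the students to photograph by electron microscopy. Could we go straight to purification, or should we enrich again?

Go straight to purification. A loose lid matters when you rely on a negative or a titre. With lambda on E. coli overnight at 37 °C, it lowers broth yields and can leave soft-agar wells negative where adhesive PCR film allows recovery. That is why a lidded negative deserves a repeat under film.

You, however, would have a confirmed phage, and one isolate is all you need. Reduced yield cannot undo that result. Pick a well-separated plaque, complete your usual rounds of purification, and grow a stock for the microscope.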